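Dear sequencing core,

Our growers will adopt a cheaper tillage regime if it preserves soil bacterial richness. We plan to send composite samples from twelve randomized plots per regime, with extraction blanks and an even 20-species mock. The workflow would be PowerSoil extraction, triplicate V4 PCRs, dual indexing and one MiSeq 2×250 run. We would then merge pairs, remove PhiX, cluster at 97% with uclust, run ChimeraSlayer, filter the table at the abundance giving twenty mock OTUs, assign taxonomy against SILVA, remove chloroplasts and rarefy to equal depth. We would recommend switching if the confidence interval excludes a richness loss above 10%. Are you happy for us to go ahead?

Because your recommendation rests on finding little difference, I am looking for anything that could make unequal soils appear alike. Extraction and primer biases miss some organisms, but are reasonable limits for a comparative survey. Reagent contamination should be minor against soil biomass, and you have blanks. One MiSeq run should give roughly a few hundred thousand reads per plot, and rarefying handles unequal depth.

Clustering with uclust and screening with ChimeraSlayer will leave spurious OTUs, so I understand wanting a filter. The difficulty is its calibration. Each member of an even twenty-species mock contributes roughly 5% of reads, and such abundant templates generate relatively abundant errors and chimeras. The cutoff that removes them all could easily exceed the abundance of most real soil taxa, many of which sit below roughly 0.01%. The mock contains no rare members, so it cannot reveal that loss, and recovering twenty OTUs is guaranteed by how you choose the threshold.

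Would filtering both regimes equally cancel the problem? I don't think so. If cheaper tillage eliminated a quarter of the taxa, mainly rare ones, the filter could remove those same taxa from the comparison plots. You would count similar numbers of common organisms and obtain a narrow interval excluding a 10% loss, with clean blanks and a perfect mock. Rarefying afterwards cannot restore what was discarded.

I am fairly sure this creates a substantial risk of false reassurance, so I would go ahead only with two changes. First, replace the mock-derived cutoff with error-model denoising, pooled across samples before any 97% clustering, and keep the mock as a quality check. Second, computationally remove 10–20% of taxa, concentrating on rare ones, from current-regime reads and rerun the analysis. I would recommend switching only if the workflow detects that loss and the real comparison still meets your margin.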